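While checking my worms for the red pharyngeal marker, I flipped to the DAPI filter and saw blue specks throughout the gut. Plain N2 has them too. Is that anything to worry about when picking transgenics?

No, that's normal. The blue specks are gut granules, lysosome-related organelles in the intestinal cells that naturally fluoresce under UV, which is why N2 has them too.

Keep picking by the red pharynx. The granules can also show in the green channel and faintly in red, especially in older adults, but they look like scattered dots behind the pharynx, whereas your marker follows the shape of the pharynx itself. If a worm looks borderline, compare it with an N2 of similar age at the same settings.

Stay on the red filter while you pick, since prolonged UV exposure can harm the worms you want to keep.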